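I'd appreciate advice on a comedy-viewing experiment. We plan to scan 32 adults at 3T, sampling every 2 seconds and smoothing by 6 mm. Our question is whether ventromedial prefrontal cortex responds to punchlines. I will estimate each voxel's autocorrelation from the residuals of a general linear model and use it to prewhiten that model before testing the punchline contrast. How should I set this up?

Use standard prewhitening. Signal quality needs extra attention when autocorrelation is interpreted as a cortical timescale. In smoothed 3T television data from this region, lower temporal signal-to-noise ratio (tSNR) tends to go with longer autocorrelation, though results vary by lab and anyone mapping timescales should check their own scans.

Your estimates serve only to model the errors in a regression. Serial correlation affects those standard errors whatever produces it, so removing the part associated with tSNR would leave some of it unaccounted for.

Build the design from punchline onsets convolved with a haemodynamic response, plus motion and drift terms. Fit it, and estimate the residual autocorrelation locally with your package's noise model. Apply the resulting whitening filter to both the data and the design, then refit. Inspect the new residuals, and use a richer noise model if appreciable correlation remains.

Take the punchline contrasts to the group analysis as usual, using the residual autocorrelation as measured, without any tSNR adjustment.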